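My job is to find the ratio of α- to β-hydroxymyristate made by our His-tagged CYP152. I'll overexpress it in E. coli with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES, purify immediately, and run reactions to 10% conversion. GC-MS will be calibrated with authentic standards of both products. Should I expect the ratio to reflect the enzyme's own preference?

Unequal detector response is the obvious worry, but the two standards cover that. I'm also leaving cofactor insertion to the cells, and heavy expression can yield empty molecules that purify with the complete ones. With a CYP152, half might lack heme despite the supplements. If I wanted maximum yield, that would call for an overnight hemin incubation of the lysate.

To distort this measurement, though, the empty protein would have to change one product relative to the other. Without heme it makes neither. Both come from the loaded molecules, and having fewer of those only delays reaching 10% conversion.

So I expect the enzyme's true preference under these conditions. I'll purify the same day as planned and report the calibrated ratio.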